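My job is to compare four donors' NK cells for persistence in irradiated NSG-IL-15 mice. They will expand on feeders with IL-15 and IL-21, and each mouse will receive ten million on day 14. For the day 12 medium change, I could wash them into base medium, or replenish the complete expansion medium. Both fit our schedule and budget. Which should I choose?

These options differ only in the last stretch before the test, which makes the choice look minor. But cells don't reset when they are moved, and earlier nourishment can govern later behaviour. Human stem cells put through one identical recipe for blood vessel progenitors can reach different purities depending on their previous medium, an effect that remains unexplained.

That tells me to take the choice seriously, but not which option wins. My instinct is to keep feeding cytokine-dependent cells. The particular fact about NK cells, though, is that those fed until harvest can arrive activated and cause sharp weight loss within two days. If the worst-affected donor's mice had to be removed, my persistence comparison would rest on selected survivors.

I'll take the base medium. Two days with no cytokines at all can avert the weight loss without sacrificing engraftment, and the hosts supply IL-15 afterwards. Every donor gets the same rest, with spare cells grown in case numbers drop. At harvest I'll recount and check that the activation marker CD69 has fallen against an unrested aliquot. Published experience is mixed, so a pilot with daily weighing and irradiation-only controls comes first.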